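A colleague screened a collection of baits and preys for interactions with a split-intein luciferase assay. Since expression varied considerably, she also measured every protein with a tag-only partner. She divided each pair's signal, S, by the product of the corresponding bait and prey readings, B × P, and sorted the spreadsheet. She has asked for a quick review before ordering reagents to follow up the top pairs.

Rescore the pairs against a background line fitted to presumed non-interactors before ordering anything. The present ratio is fair only if background rises in direct proportion to B × P. It can rise considerably less, in which case poorly expressed nonbinders drift to the top and abundant true partners sink.

The essential addition is several dozen implausible pairings that span the screen's B × P values. If these are missing, repeat the run with them, the candidates, known positives and tag-only controls together. Regress log S on log(B × P) for those negatives only, obtaining intercept α and slope β. Then replace the ratio column with log S − α − β·log(B × P), sort downward, and use the negatives' 95th percentile as the threshold.

Keep some negatives out of the regression and confirm that their scores show no trend with expression. Treat candidates outside the covered range cautiously. A slope close to one would vindicate the original order, while a clearly shallower slope means the new order should guide her purchases.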